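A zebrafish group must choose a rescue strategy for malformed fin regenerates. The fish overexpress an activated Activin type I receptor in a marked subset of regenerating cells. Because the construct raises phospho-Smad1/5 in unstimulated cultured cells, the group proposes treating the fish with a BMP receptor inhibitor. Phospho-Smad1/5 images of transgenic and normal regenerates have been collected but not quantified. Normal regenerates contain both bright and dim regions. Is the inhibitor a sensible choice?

The usual reasoning sets tissue signal equal to baseline plus construct output, which wrongly guarantees that the baseline survives. The choice of treatment depends on whether it does.

Let B be normal BMP-driven phosphorylation. It requires type II receptors that the construct can also occupy, so only a fraction f may remain. Let D be the construct's direct output. The antibody detects both, giving

S = fB + D, and therefore S − B = D − (1 − f)B.

In unstimulated culture, B is near zero and only D shows. In tissue, signal falls whenever (1 − f)B exceeds D. This is most likely when expression is strong, the partner is scarce, and the preferred substrates, Smad2/3, keep D small. An inhibitor would then deepen a deficit.

The steps follow from these terms.

1. List shared components left at native levels, especially Activin type II receptors, and predict f and D separately.
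2. Map expressing cells. Measure normally bright regions for loss and dim regions for gain. Use unmarked cells to verify staining and BMP receptor knockdown as a reference for loss.
3. Supply extra type II receptor, with and without the construct. Recovery or overshoot supports titration, though only indirectly, because D could rise along with f.
4. Deplete Smad2/3 with and without the construct, using knockdown or protein nulls because missense proteins may still compete. A construct-dependent rise suggests substrate competition.
5. Repeat that combination with BMP type I receptors knocked down. Persistent signal supports direct phosphorylation.
6. Examine loss of the native Activin receptor before inferring that it normally restrains BMP signaling.

If S is below B, test restoring BMP signaling first. If S exceeds B through direct output, a selective BMP receptor inhibitor would miss the source. Measure each stage you intend to treat, since an early decrease does not exclude a later Smad1/5-dependent defect.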